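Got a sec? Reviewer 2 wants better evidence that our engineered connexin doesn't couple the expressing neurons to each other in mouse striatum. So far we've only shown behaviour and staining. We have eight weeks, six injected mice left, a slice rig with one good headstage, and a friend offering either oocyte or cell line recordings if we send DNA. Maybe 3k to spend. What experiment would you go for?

I'd take the cell line offer, since dual patch clamp tests self-coupling directly and one headstage can't measure junctional conductance.

1. Send DNA this week for connexin-deficient N2A or HeLa cells. Request about 20 homotypic pairs across three transfections, recorded blind, plus 10 each of a known coupling pair and empty vector. Use oocytes, with Cx38 antisense, only if that stalls. An engineered connexin can self-couple in oocytes without detectably doing so in mammalian cells, so a positive there would still need a mammalian test.
2. Meanwhile, fill one expressing neuron per slice with 0.3 to 0.5% Neurobiotin for 15 to 20 minutes, and count labelled expressing neighbours against fills in uninjected striatum. Practise on spare mice first, using thalamic reticular neurons as a positive control.
3. Report coupling incidence with confidence limits, treating the fills as support because tracer can miss weak coupling.

That should fit your budget and leave two weeks for writing.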